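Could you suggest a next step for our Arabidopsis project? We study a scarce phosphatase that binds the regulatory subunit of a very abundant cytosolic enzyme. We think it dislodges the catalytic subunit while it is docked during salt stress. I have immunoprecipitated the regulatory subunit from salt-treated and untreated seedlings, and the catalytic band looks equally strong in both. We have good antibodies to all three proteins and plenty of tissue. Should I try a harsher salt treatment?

Keep the treatment and immunoprecipitate the phosphatase. Being scarce, it can occupy very little of the enzyme, so untouched complexes swamp your present measurement.

Start with milligrams of extract, include an IgG control, and probe the eluates for all three proteins. Calculate catalytic/regulatory and regulatory/phosphatase. If salt lowers the first while the second holds, the phosphatase-bound enzyme has a different makeup, through either subunit loss or selection of unpaired regulatory subunit. This approach is borrowed from limited kinase work, so first check that your phosphatase retains the enzyme through washing.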